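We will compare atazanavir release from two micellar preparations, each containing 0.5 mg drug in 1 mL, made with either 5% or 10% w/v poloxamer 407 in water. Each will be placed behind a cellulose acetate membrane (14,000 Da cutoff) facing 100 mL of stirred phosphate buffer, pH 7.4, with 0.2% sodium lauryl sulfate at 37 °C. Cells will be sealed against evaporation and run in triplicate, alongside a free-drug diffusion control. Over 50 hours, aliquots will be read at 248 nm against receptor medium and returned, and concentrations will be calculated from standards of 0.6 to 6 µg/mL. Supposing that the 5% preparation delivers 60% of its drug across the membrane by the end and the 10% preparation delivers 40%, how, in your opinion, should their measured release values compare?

The expected concentrations set the scale. Delivery of 60% puts 0.30 mg into 100 mL, giving 3.0 µg/mL, while 40% gives 2.0 µg/mL. Both lie well within the standards, and returning the aliquots removes any need for a sampling correction. The absorbances will be modest, roughly 0.04 to 0.08 in a 1 cm cell, so a stable baseline matters.

One possible interference is poloxamer entering the receptor. Its average mass, about 12,600 Da, is just below the cutoff, and the blank contains none. However, its hydrated chains are bulky and largely held in micelles, so passage should be slow. Even complete transfer would give only 0.5 and 1.0 mg/mL. Erasing the difference would require that extra 0.5 mg/mL to absorb as strongly as 1 µg/mL of atazanavir. A saturated polyether has essentially no chromophore at 248 nm, and trace antioxidants or oxidation products should contribute far less than this. A small upward bias is plausible, but a changed ranking is not.

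A second concern is precipitation after crossing, since atazanavir is poorly soluble at pH 7.4. The receptor contains about 7 mM lauryl sulfate, above its critical micelle concentration in buffer, and this should readily hold 2 to 3 µg/mL of drug. Surfactant may also enter the donor and alter the micelles, but any such effect is already included in the stated delivery.

The measured values should therefore follow the actual transfer, at about 60% for the 5% preparation and 40% for the 10% preparation, a ratio near 1.5. Standards should be made in receptor medium, and drug-free micelle runs would quantify any small offset. The free-drug control will show how much of the time course is set by the membrane.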